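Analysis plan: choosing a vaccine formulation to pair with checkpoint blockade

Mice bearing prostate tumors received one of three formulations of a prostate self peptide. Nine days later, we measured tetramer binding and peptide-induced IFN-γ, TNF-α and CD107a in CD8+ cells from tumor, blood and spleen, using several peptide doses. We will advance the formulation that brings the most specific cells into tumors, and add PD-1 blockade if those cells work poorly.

These counts arise from different triggers: tetramer needs sufficient receptor density and affinity, whereas abundant peptide activates even impaired, low-avidity cells. Dividing IFN-γ counts by tetramer counts could therefore make a formulation with poorly staining cells look highly functional.

We will rank formulations by each background-subtracted frequency and calculate tetramer percentage divided by IFN-γ percentage. Values below one in tumor but near one in blood will flag likely undercounting. Evidence for this effect is narrow, so every group needs checking. Peptide sensitivity, IFN-γ per responder and degranulation, compared with spleen, will guide the blockade decision.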